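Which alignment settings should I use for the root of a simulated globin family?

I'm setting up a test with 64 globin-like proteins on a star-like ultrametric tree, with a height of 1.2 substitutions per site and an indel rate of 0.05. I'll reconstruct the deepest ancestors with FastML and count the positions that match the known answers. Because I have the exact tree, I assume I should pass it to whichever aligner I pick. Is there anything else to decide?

Yes, because the exact tree helps some aligners and hurts others at the nodes you are scoring.

In simulations like yours, PAGAN and Clustal Omega produce worse near-root ancestors when given the true tree, despite doing better almost everywhere else. Let them build their own guide trees for deep targets, and supply yours only when scoring other nodes. Giving FastML the true branch lengths and model does not remove the loss.

PRANK improves at all depths with the tree, by around ten percentage points near the root, so always supply it there. MUSCLE barely responds.

The most accurate deep ancestors come from MAFFT L-INS-i and E-INS-i, ahead of both PRANK and PAGAN. Expect about one near-root position in five to be wrong even so.

Globins have a single domain, so pick L-INS-i. Pass its alignment untouched to FastML together with your exact tree, and select marginal reconstruction with maximum-likelihood indels and a nongap probability cut-off of 0.50.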